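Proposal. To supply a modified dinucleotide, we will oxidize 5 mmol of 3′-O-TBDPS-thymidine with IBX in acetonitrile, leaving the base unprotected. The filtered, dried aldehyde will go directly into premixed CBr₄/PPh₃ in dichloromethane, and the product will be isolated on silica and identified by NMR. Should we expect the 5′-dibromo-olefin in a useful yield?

Review. You will be forming a reactive group in a molecule that has a second, unmasked site. That can divert an intermediate if the molecule's shape lets the two react. It is the suggested reason why this sequence largely fails on 2′-O-methyluridine and 2′-fluorouridine: their 2′-substituents probably hold the aldehyde near the base, and a polar dead end results unless N3 is benzoylated.

Your nucleoside, however, is thymidine. It has no 2′-substituent, and it is known to pass through both reactions with its base free.

Expect a useful yield, and proceed as written. Chill and filter the oxidation mixture, coevaporate with dry acetonitrile, and add the crude aldehyde dropwise to the cold olefination mixture. Stir at room temperature, work up and chromatograph, with no base protection at any stage.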